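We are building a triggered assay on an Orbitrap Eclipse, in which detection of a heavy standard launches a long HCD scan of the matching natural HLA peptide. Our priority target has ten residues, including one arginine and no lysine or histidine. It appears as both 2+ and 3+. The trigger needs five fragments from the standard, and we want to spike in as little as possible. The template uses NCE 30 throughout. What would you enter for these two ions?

Give each ion its own energy. Compare its charge with the number of Arg, Lys and His residues, leaving out the N-terminus. Your count is one, so both ions have protons that no basic side chain holds, and both deserve tuning.

For the 3+, my first guess is the mid-teens. It could peak around ten units below the 2+, although that gap is no fixed rule. You may be tempted to stop at 22 to protect the trigger, but five good fragments can form well below that, and further energy can break them up. These estimates come from the Exploris 480, so measure them on your Eclipse.

1. Infuse the standard and acquire five scans per ion at every even NCE from 4 to 42, in shuffled order.
2. Average the repeats, retaining fragments of three or more residues and discarding precursor-derived peaks.
3. Plot the absolute intensity of whichever fragment ranks fifth. Take the maximum, checking for a decline on either side, even if much precursor survives.
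4. Check the dominant charge by LC-MS, record reference spectra, and give heavy and light partners the same energy.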